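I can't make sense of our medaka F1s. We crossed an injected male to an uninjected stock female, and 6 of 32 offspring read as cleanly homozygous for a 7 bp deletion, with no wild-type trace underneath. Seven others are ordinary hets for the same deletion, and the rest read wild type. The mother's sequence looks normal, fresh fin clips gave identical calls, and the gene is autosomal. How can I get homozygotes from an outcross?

Most likely those six are hets whose maternal allele doesn't amplify. If the mother carries a variant under one primer, she reads as normal from her other chromosome, while offspring inheriting that variant plus the father's deletion show only the deletion. Your 6:7 split among carriers is just what that predicts.

Design new primers well outside the current pair, ideally in conserved exon sequence, and sequence the mother, the six and a couple of ordinary hets from your existing DNA. The six should become hets, and the reads should reveal the variant under an old primer. While you wait for oligos, lowering the annealing temperature by about 5 °C may bring back the missing allele.

If they still look homozygous, the mother may carry a larger deletion or insertion there. Try a PCR spanning several kilobases, then copy number qPCR if needed. One copy in her and in the six would confirm a deletion.

Meanwhile, found the line from the seven ordinary hets, whose two alleles both amplify. Check future stock mates with the new primers, because the same variant could produce false homozygotes in later generations. If it is a large deletion, carriers will still sequence as clean wild type, so use a PCR across its junction or qPCR to pick mates with two intact copies.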